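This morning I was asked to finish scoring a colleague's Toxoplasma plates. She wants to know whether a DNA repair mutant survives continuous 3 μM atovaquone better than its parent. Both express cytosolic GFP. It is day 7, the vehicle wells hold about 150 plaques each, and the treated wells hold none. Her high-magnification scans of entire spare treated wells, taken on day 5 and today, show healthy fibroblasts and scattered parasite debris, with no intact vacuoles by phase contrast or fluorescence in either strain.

Most people would stain today and report no detectable survival, and I think that is right here. I would hesitate if the blank monolayers contained clusters of healthy vacuoles. Parasites with impaired mitochondrial DNA repair can persist that way in atovaquone, and they need continued incubation under drug, to around day 12, before their plaques can be counted.

Her scans cover whole wells on two dates and show only debris. There is no sign of a slowly growing population for a later endpoint to reveal, so I will keep her schedule.

I will fix the plates with methanol, stain with crystal violet, and check each well under the stereomicroscope for small plaques. For each strain, I will calculate 100 × treated plaques / vehicle plaques. If the treated counts stay at zero, I will note that one plaque would represent about 0.7% survival in a well.

My report will then say that neither strain showed detectable survival at this dose on day 7, with the scans attached. It will make no claim about lower concentrations.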